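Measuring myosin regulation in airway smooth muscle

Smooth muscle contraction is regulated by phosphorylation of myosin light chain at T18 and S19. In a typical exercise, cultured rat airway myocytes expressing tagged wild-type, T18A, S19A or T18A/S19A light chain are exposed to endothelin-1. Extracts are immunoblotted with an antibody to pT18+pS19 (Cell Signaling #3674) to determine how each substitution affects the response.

Validate the antibody separately for every mutant and technique. Although seemingly specific for two phosphates in native extracts and immunofluorescence, it also reacts with blotted S19A phosphorylated solely on threonine 18. The expected positives are therefore wild type and S19A, and the negatives are T18A and T18A/S19A. Because conventional gels cannot count phosphates, repeat the blot using a Phos-tag gel, where the S19A signal should run level with the mono-phosphorylated form of identically tagged wild type. These expectations derive from porcine endothelium, and in muscle the band will depend on how well the active kinases phosphorylate T18.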